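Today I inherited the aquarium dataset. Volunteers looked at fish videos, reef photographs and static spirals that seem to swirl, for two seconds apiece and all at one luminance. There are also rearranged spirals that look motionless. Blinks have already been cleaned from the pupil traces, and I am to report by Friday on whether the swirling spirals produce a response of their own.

I should average the full two seconds, minus baseline, for every category. Responses can separate by roughly 350-500 ms, so skipping a second as light reflex could erase a constriction to the spirals and leave me only its rebound.

I'll also fit diameter = a + b × time around 400-650 ms and compare each person's slopes, looking for negative values. That timing is not well established, so I'll check it against pilot traces. Before crediting perceived swirling, I need the dip to exceed that for the motionless spirals, with contrast and spatial frequency comparable.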